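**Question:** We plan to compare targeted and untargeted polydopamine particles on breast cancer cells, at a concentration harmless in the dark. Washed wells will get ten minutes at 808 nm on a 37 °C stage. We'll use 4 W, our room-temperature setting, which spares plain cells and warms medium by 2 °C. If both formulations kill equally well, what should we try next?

**Best answer:** Chemical toxicity is the obvious suspect, but your concentration is harmless without light. I'd look at the safe limit that you're carrying from a cool setting into a warm one. Injury depends on the temperature reached, so a warmer start leaves less room, and a bulk reading can miss local heating.

Your cells will start about 15 °C closer to damage, and probably run hotter than the medium. If the beam kills by itself, both formulations will look alike, and you could discard targeting that works.

In mouse tumour lines, moving to 37 °C can cut tolerated power three- to fivefold despite similarly slight warming. For your cells that's a suspicion, so test it before changing the particles. Expose particle-free wells on the warm stage to 0, 0.4, 0.8, 1.2, 1.6 and 2 W. At 24 hours, compare metabolic signal and cell counts with equally warmed, unirradiated wells. Then repeat your comparison at a power below the first decline.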